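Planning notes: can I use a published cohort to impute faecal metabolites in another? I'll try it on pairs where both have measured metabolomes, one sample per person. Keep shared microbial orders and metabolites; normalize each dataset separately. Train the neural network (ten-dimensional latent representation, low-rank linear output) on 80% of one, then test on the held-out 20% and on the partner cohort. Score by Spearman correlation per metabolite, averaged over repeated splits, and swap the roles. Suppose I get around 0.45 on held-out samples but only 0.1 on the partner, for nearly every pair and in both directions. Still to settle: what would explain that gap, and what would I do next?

Could the 0.45 be ordinary overfitting? With one sample per person and a true holdout, that seems unlikely. Normalizing before splitting leaks a little information, but simple scaling would hardly produce a gap of 0.35.

Could the partner's metabolites just be on a different scale? Spearman correlation within each metabolite ignores any order-preserving rescaling, so that cannot explain it. Nor is the partner simply too noisy to predict, since it reaches about 0.45 when I train on it. However, differences in extraction, sequencing, taxonomy and metabolite annotation can change what a shared name measures, and separate normalization won't repair that.

I also wonder whether the network learns cohort-specific associations. Disease, diet or medication can move microbes and metabolites together, and the same order may contain different species in different populations. These effects carry over to held-out samples but not to a partner, and could easily be large enough.

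My reading is that the relationships are predictive within cohorts but transfer poorly because of technical and biological differences, which these scores alone cannot separate. I wouldn't yet impute into an unmeasured cohort. I would harmonize taxonomy and metabolite identities, repeat the test within matched groups such as healthy controls, and see whether pairs sharing protocols transfer better. Then I would train across several cohorts, leaving one out entirely, compare against ridge regression, and keep only metabolites that transfer. For a real target, I would measure metabolites in a subset for fine-tuning and separate validation.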